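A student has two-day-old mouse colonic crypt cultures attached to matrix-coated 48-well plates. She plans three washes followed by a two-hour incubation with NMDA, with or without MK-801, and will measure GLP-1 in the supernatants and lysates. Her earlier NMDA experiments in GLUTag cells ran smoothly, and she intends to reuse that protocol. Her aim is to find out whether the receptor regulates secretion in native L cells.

**1. Which ingredient should she check before transferring the protocol, and why?**

She should check magnesium. NMDA protocols often omit it because it blocks the channel at rest. GLUTag cells cope with this, but established crypts can detach rapidly, even in calcium-containing saline. Integrins' need for Mg²⁺ is the likely explanation. Secretion is calculated as 100 × supernatant/(supernatant + lysate), so losing half the lysate nearly doubles a small percentage. The warning comes from unquantified experience in one laboratory, and no safe minimum has been established.

**2. How should she run the assay?**

First, she should prepare saline containing, in mM, 138 NaCl, 4.5 KCl, 4.2 NaHCO₃, 1.2 NaH₂PO₄, 2.6 CaCl₂, 1.2 MgCl₂ and 10 HEPES, at pH 7.4. With 1 mM glucose, 0.1% fatty-acid-free BSA and 10 µM glycine added, this serves for every wash and as the default for stimulation.

Second, she should put spare wells through all the handling and the full two hours at 1.2, 0.6, 0.3 and 0.1 mM Mg²⁺. She should count crypts in identical fields before and afterwards, and measure LDH leakage, basal secretion and the forskolin/IBMX response. She can stimulate at the lowest concentration that behaves like 1.2 mM.

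Third, she should compare vehicle, NMDA, MK-801 and both drugs together, allowing for a rise or a fall. Antagonist effects can depend on glycine, so she should pilot both 10 and 300 µM.

Finally, she should recheck attachment in every run, centrifuge the supernatants and distrust increases accompanied by missing crypts or lower total GLP-1.

**3. What if the crypts need 1.2 mM and NMDA does nothing?**

Receptors could still be functional. A neuronal approximation gives the unblocked fraction as 1/(1 + [Mg²⁺] × exp(−0.062V)/3.57), using mM and mV, which is about 7% at −60 mV. She could try modest KCl depolarization, with matched controls because KCl itself releases hormone. She could also keep magnesium-free work to GLUTag cells, after confirming that they express GLP-1 and the receptor subunits.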